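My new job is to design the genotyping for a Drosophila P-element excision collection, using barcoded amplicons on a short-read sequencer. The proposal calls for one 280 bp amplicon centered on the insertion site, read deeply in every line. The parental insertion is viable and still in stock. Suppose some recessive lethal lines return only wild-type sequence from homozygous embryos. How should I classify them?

Depth will make me very sure of 280 bases and tell me nothing about their neighbors. These lines could still be alleles, perhaps with a tiny indel 1–2 kb away. That pattern rests on a single insertion at *acal*, so I shouldn't build the assay around that distance.

What I need first is a genetic result. I'll cross each line and the parent to a deficiency spanning the target. If both complement, I'll outcross and look for another locus. If just the excision fails, I'll check it against independent alleles and neighboring mutants.

Those lines then need overlapping amplicons across the transcribed region and flanks, around 5 kb if the gene is small. The parent must go on the same run, with the background strain and other alleles, because calling against the reference alone would mix inherited polymorphisms with new changes. A unique call that survives an independent PCR is still only a candidate. Even transgenic rescue would implicate only the region.

I'll classify these lines as unresolved and keep them while the crosses run.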